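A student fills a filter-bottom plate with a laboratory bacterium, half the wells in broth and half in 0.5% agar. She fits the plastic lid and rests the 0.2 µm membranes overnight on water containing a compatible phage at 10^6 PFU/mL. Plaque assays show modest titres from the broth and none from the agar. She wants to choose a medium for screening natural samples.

**1. Should she abandon agar?**

No, she should change the cover first. Under an ordinary lid, contact with the reservoir does not reliably keep wells full. Broth yields fall, and recovery from soft agar can fail entirely. She should rerun both media with adhesive PCR film stuck firmly around each well, inside a closed tray wrapped with Parafilm.

**2. Should she pierce the film to admit oxygen and draw sample upward?**

She should leave it intact, because holes would let liquid loss resume. Phages diffuse through the membrane without an upward current, and limited air still allows enrichment, including on aerobic hosts. Breathable film is unvalidated and could allow both evaporation and drainage.

**3. How can she tell that the change works for her host?**

Support for this cover comes from little direct evidence, so she should verify that volumes stay steady and add wells without bacteria. She then divides each well's titre by the reservoir's. A value near one without bacteria demonstrates passage, while a value far above one with bacteria demonstrates multiplication.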